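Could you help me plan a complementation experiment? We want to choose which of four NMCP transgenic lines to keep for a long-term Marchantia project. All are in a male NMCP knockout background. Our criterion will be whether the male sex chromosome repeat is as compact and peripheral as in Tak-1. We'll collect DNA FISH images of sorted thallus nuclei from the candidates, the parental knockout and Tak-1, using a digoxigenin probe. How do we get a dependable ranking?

Fix all six lines in 0.1% formaldehyde before nuclear isolation. Use 125 µL of 16% stock per final 20 mL, with one duration and temperature throughout. Routine fixation leaves the knockout without signal from this repeat while Tak-1 looks fine. You would lose your unrescued baseline, and might overlook poorly rescued nuclei in the candidates.

Is this sure to work? It does restore detection in the knockout. It isn't guaranteed for every transgenic line, and whether it preserves native mutant chromatin structure is unsettled. Describe your ranking as rescue of the pattern seen under matched fixation.

Hybridize the lines together, verify intact DAPI outlines and the normal Tak-1 pattern, and tabulate how many intact nuclei show signal. Then measure signal volume and distance from the edge.

For any blank line, test for the repeat on chromosome spreads (3:1 ethanol and acetic acid, 4°C, 30 minutes) beside Tak-1, and leave it unranked meanwhile. Keep the candidate with high detection whose pattern best matches Tak-1 fixed at 0.1%.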